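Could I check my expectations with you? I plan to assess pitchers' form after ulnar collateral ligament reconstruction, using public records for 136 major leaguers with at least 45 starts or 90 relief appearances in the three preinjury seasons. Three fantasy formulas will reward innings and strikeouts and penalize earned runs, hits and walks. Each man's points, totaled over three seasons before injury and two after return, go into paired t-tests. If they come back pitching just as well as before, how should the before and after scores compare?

I'll start with what these scores accumulate. Every inning adds or subtracts points, so a total is roughly points per inning multiplied by innings per season and the number of seasons. The before window holds three seasons and the after window only two.

If I imagine a starter earning roughly 400 points a year, with identical form and workload after surgery, he scores 1,200 before and 800 after. That is a one-third drop with no decline at all. A real 5% to 10% loss of form would cost him only another 40 to 80 points. Pairing cannot remove the gap, because every pitcher has the same mismatch, and all three formulas share it.

I also wonder about playing time within each season. Midseason returns and innings limits could plausibly trim workload by roughly a fifth, taking that 800 to 640 with equally good pitching. Time missed before surgery could offset some of this, but he would need 50% more innings per season afterward to equalize the totals, which is implausible across an established group.

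So I would expect after scores of about two-thirds of the before scores, lower if workload falls, and almost certainly significant paired t-tests that falsely suggest deterioration. To assess form, I would divide each man's points by his innings in each window and compare those rates, which should be about equal if he pitches just as well. I would report innings per season separately, using equal windows for any comparison of totals.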